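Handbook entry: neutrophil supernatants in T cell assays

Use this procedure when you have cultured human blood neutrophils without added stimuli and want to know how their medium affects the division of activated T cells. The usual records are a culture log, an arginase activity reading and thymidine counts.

Neutrophils release a small stimulant within minutes, but arginase suppression needs about 48 to 72 hours of conditioning.

1. Predict from harvest time, because medium collected by 24 hours can enhance division despite high enzyme activity.
2. Sample at 0.5, 24, 48 and 72 hours, using 2.5 million cells/ml, because these timings rest on limited evidence.
3. Condition parallel cultures with 1 mM nor-NOHA throughout, because blocking arginase reveals the available stimulation.
4. Divide counts by the same donor's activated medium control, so that values above one show enhancement.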